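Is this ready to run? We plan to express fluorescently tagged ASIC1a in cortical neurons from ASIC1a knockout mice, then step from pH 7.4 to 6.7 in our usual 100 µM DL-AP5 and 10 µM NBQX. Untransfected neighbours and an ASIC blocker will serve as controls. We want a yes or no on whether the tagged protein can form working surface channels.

You are silencing one set of channels while measuring another, so any action of the drugs on the second could pass for its natural behaviour. That may well happen here. L-AP5, half of your racemate, potentiates ASIC1a in mild acid. Someone measuring native amplitudes would need pure D-AP5. Someone testing protection from oxygen-glucose deprivation would also need an ASIC control, because even clean antagonists can raise glutamate and promote ASIC-dependent death.

For the effect to mislead, though, the conclusion must depend on the response's size. Yours depends on its existence. Potentiation cannot draw current from channels that are absent from the surface or unable to conduct. A blockable current confined to transfected cells means yes, whether enlarged or not. Go ahead with your usual bath.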